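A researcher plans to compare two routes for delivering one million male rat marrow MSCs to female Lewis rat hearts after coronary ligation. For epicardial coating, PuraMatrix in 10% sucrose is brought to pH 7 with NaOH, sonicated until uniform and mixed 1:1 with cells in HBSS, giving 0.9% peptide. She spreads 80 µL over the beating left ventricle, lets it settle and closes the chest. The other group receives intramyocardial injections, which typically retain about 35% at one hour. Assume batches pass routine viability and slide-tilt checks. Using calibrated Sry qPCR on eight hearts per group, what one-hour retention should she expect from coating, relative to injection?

Start with the benchmark. Injection leaves about 350,000 of the million cells in the heart, with the rest lost through needle tracks and veins. Coating avoids both exits, so it should win if the gel stays attached. Its retention is roughly the fraction of gel still on the ventricle at harvest.

Cell death and the assay are unlikely to decide the comparison. Neutralisation spares the cells acid exposure, viability has passed, and an hour is too short for rejection of male cells. Calibrated Sry qPCR counts donor DNA in either location, although it cannot count gel left in the chest.

Next consider how the coating grips. PuraMatrix is normally applied as an acidic solution that wets tissue and then sets as it meets physiological salts and pH, conforming closely to the surface. Here it is neutralised first, bringing the peptide near zero net charge and causing it to aggregate in the tube. Sonication breaks up that material, and HBSS supplies salt before it reaches the heart. The fragments can reassociate, but she is probably spreading a soft, largely preassembled slurry with little setting left to do against the tissue. The peptide also has no covalent means of attachment.

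The slide-tilt result does not settle this, because it shows only that the material resists its own weight on stationary glass. Epicardium is wet, lubricated and deforming several times a second. Spread over one to two square centimetres, 80 µL forms a layer about half a millimetre thick, which the reinflated lung and chest wall will rub after closure. Cells cannot anchor in useful numbers that quickly, so detached gel carries them away.

She should expect roughly 15% retention from coating, about half that of injection or a little less, with wide variation between hearts. Reassembly at 0.9% peptide could hold better than this estimate allows, so I put the chance that coating falls below injection at about two in three.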